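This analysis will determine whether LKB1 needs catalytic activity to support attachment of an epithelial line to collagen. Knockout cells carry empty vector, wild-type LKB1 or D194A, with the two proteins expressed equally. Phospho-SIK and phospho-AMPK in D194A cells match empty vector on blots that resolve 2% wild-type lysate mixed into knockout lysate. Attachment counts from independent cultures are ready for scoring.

Rescue can be wrongly credited to scaffolding when a mutant remains partly active. That is the concern with LKB1 K78I, which reportedly keeps around 10% activity and can restore transcription and anti-PD-1 sensitivity without slowing tumors. Here the allele is D194A, and sensitive blots already show it to be inactive in these cells. We will therefore use the standard interpretation with the three existing lines.

We will first confirm that wild type clearly changes attachment relative to empty vector. We will then calculate (D194A − empty vector)/(wild type − empty vector) and report a confidence interval, treating independent cultures as the replicates.

A value near one will be reported as support for kinase-independent attachment. A value near zero will indicate a requirement for catalysis, provided that routine checks show normal localization and partner binding. An intermediate value will suggest that part of the effect persists without catalysis. The conclusion will apply to attachment in this line.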